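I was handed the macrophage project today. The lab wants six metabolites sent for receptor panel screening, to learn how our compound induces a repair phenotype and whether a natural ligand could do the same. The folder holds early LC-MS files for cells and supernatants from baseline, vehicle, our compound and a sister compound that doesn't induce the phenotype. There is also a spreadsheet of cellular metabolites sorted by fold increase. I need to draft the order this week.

The panel can only find receptors for what I send, so choosing the six is the real job. That spreadsheet worries me. A ligand acting on surface receptors might be leaving the cells, which could put it at the very bottom. Matching against the supernatant table won't rescue it if dilution kept it under the peak picker's limit.

I also need a reason to connect each change with repair, and the sister compound supplies one. I'll first check that it reaches its target, since otherwise nearly everything would look specific. After removing medium components and changes shared with vehicle, I'll run ANOVA and Tukey comparisons. First place goes to rises or falls where our compound differs from both controls and the sister tracks vehicle. Anything both compounds do equally goes last.

Then I'll pull each candidate's mass and retention time from the raw supernatant files, with no intensity floor. A rise outside moves it up, while a blank trace leaves it where it was.

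I shouldn't oversell this, as the evidence for it is narrow and a fall may just be consumption. I'll titrate the exact molecules onto macrophages, checking phenotype and viability, before we pay for panels. I'll also rule out leakage before calling anything secreted.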